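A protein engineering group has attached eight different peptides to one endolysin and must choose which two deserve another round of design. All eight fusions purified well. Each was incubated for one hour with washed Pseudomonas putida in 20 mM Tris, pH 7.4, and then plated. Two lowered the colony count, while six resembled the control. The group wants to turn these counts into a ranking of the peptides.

Start with what produces a count. As a simple model, let N0 cells change at a background rate g, while a fusion adds a killing rate k. After time t:

Control CFU = N0 × exp(gt)

Treated CFU = N0 × exp((g − k)t)

Therefore, log10(control CFU/treated CFU) = kt/2.303.

Crucially, k depends jointly on construct, buffer and pH. It can be near zero in salt-free Tris at 7.4, yet substantial in HEPES at 7.4 or Tris at 8.0. Related constructs need not share preferences, so the buffer effect does not cancel in a ranking. A short t also hides slow killing. Repeating the original assay resolves neither problem.

It follows that all eight need testing in 20 mM Tris and HEPES, each at pH 7.4 and 8.0, adjusted at 37°C. Neutralize and plate at 0, 1, 3, 6 and 12 hours alongside matched storage-buffer controls, excluding conditions where controls die. How often rankings change is poorly known, and this comparison checks it directly. Confirm new positives in three independent cultures, then choose using conditions compatible with the intended use.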